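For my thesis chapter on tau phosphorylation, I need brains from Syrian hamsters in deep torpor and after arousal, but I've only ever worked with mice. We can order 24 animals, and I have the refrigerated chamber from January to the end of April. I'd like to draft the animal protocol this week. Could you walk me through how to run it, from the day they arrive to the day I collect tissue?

I'd give them short days before January, then cold, and expect to collect mostly in March and April. Unlike mice, hamsters need weeks to months of preparation, and some never hibernate.

Order young adults of one sex to arrive by early November. House them singly with deep bedding, nesting material and unlimited food and water. After a week or two of acclimation, switch to 8 hours of light at about 20 °C. Implant abdominal temperature transmitters under isoflurane with analgesia, allowing at least two weeks' recovery before cold. Loggers are cheaper but usually can't be read live, so pair them with motion sensors or daily checks of whether sawdust stays on the animal's back.

In January, move 18 to 5 °C on the same lighting, keeping six as warm controls. If you can't house them earlier, start short days and cold together. With unlimited food, expect torpor after roughly three months. Check quietly each day, including torpid animals' breathing, and weigh at cage changes. Agree humane endpoints with your vet, such as 20% weight loss or failure to rewarm, and show care staff that torpid animals can look dead.

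Food shortage brings torpor forward, so write restriction into the protocol and use it if few have started by February. Allow at least three weeks of cold first, even after short days, or they may fail to rewarm. With animals at 115 to 135 g, clear hoards and give 10 g, then 5 g the next day, then 3 g daily. Torpor usually follows in about ten days. Whether chow or richer sunflower seeds work best is uncertain, so pilot one and track weight and arousals. Underfeeding can itself affect tau, so match feeding across groups.

Aim for six torpid and six aroused brains, using any non-hibernators as cold controls. After at least three bouts, collect torpid animals 24 to 48 hours into a bout, with core temperature near ambient. Collect aroused animals at a fixed time, say three hours after reaching 35 °C. Arousal induced by handling is easier to schedule than spontaneous arousal, but adds stress.

Tau phosphorylation changes within minutes, and anaesthetic hypothermia raises it. Request rapid decapitation without anaesthesia, with that justification, or use brief anaesthesia while keeping warm animals warm. Kill torpid animals in the cold immediately after lifting them, and record body temperature. Snap-freeze one hemisphere for blots, homogenising with phosphatase inhibitors, and immersion-fix the other. Alternate groups across collection dates so that season doesn't confound your comparison.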